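**Measuring damaged structures**

Injury can suppress the very signal used to find its victims.

Immunologists count specific T cells with probes that bind their receptors. In tumours, these probes can miss impaired cells that a cytokine assay still detects, probably because their receptors are too sparse or bind too weakly.

Virologists score infection with fluorescent reporters. Dying infected cells go dark, although some remain attached as fused clusters that a nuclear stain reveals. Scoring fluorescence alone calls them uninfected. In both fields, badly affected cells are present but uncounted.

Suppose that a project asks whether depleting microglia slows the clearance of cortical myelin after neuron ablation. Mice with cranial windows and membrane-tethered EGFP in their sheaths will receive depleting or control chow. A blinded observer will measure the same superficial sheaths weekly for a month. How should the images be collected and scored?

Here EGFP is the identifying signal and axon loss is the injury. Affected sheaths can become bright pieces connected by thin, dim membrane. Overlooking it would credit microglia with removing material that remains. Two-photon imaging detects these connections, while confocal can miss them and so probably overstates clearance. Unlike the cases above, this calls for better detection of the same label, with no second stain.

1. Use two-photon excitation for every session, at 920 nm, with a 20×, 1.0 NA water objective and 1.5 µm z-steps.
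2. Choose power, averaging and threshold on pilot sheaths that have already lost their axons.
3. Inspect apparent breaks in single slices with contrast raised.
4. Count connected pieces as one sheath, subtracting only shortened ends and signal-free gaps above about 1.5 µm.
5. Report 100 × current length / baseline length.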